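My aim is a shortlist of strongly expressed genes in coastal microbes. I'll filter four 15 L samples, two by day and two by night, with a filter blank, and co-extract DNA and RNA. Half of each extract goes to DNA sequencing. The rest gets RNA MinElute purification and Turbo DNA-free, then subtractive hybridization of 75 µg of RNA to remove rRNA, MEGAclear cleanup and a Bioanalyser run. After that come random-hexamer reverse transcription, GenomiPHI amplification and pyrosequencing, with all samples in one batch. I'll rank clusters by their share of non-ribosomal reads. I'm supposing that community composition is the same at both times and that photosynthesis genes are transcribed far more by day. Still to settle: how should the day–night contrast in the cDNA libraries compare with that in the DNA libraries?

The sequencer counts amplified DNA regardless of its origin, so the first question is whether the cDNA libraries could really be reporting co-extracted genomic DNA. GenomiPhi would amplify that readily, and if it dominated, the cDNA libraries would resemble the DNA libraries and show little day–night contrast. Here, however, the RNA is column-purified and treated with DNase. As a rough estimate, 75 µg of RNA contains 1 to 4 µg of mRNA, while removing 99% or more of some tens of micrograms of DNA leaves a few tenths of a microgram at most. The remainder should also be fragmented, removing its advantage as a long template. It may add background, but is unlikely to erase a large contrast. An aliquot without reverse transcriptase, checked by qPCR before amplification, would confirm this, which the filter blank and Bioanalyser cannot do.

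Amplification bias is the second concern. GenomiPhi copies templates unevenly and may reorder clusters of similar abundance. Sequence-dependent bias should largely cancel when the same gene is compared between day and night in one batch. Random bias would have to be large and favour the daytime samples repeatedly across many photosynthesis genes to imitate the supposed effect, which is unlikely. Without any transcriptional difference, those genes would scatter in both directions.

The day–night contrast should therefore be much greater in the cDNA libraries. Photosynthesis clusters should take a clearly larger share of non-ribosomal cDNA reads by day, while their share of the DNA libraries stays about the same, apart from sampling noise and small effects of genome replication. Other transcripts may lose share by day simply because the total is fixed. The plan should yield a useful shortlist of abundant transcripts, with the exact ranking treated as approximate.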